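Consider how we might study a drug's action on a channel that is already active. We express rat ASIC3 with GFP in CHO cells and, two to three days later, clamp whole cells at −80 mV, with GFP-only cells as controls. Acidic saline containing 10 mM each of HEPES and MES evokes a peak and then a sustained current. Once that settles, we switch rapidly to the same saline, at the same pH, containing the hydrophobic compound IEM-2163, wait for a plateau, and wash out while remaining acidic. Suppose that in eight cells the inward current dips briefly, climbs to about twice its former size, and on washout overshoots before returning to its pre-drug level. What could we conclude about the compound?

We could conclude that the compound has two opposing actions on the sustained ASIC3 current: an inhibition that develops and reverses quickly, and a stronger potentiation that develops and reverses more slowly.

The order of events tells us this. When the compound arrives, inhibition acts first and the current dips. Potentiation then builds and outweighs it, giving a plateau at twice the original size. On washout, inhibition lifts while potentiation lingers, so the current briefly grows larger still before relaxing to its starting level. A single, simple potentiating action would give only a rise and a fall. It follows that the doubling is a net effect, and that the peak of the overshoot gives us a better, though still low, estimate of potentiation alone.

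We might ask whether a hydrophobic compound could simply make the membrane leaky, or whether switching solutions could create the transients. A leak would add inward current, but would explain neither the initial dip nor the further rise when the compound is removed, and it should also appear in our GFP-only cells. A mechanical disturbance would have to reduce the current on application and increase it on washout, consistently across eight cells. A shift in acidity is also unlikely, since the solutions are matched in pH and well buffered. Finally, the return to the pre-drug level, with acid present throughout, argues against a failing seal or a drifting sustained current.

The fast action would fit block of the open pore, and the slow one would fit a change in gating, such as reduced desensitization, although these traces do not locate the binding sites. What they do support is that IEM-2163 reversibly both inhibits and potentiates channels that are already active, with potentiation dominating at this concentration, pH and voltage.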